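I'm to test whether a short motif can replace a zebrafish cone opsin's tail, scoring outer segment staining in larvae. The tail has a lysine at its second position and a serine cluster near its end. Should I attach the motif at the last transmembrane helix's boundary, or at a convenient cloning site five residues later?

The boundary is tidier, but complete removals often take supporting parts too, and the intended target gets all the blame. Shuffling a simulated neural network's connections erases learned wiring, yet probably also destabilizes activity, exaggerating how much that wiring matters.

My supporting part could be the lysine, which probably anchors the helix's cytoplasmic end. Without it, the opsin might stay in the endoplasmic reticulum, and I'd call a good motif inactive. That happens with mouse rhodopsin, though I can only suspect it in cones.

I'll take the later site, because export may need both lysine and motif. I'll build that stub with and without the motif, with a flush pair as controls. If only stub plus motif escapes, I'll try the lysine alone in place of the stub.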